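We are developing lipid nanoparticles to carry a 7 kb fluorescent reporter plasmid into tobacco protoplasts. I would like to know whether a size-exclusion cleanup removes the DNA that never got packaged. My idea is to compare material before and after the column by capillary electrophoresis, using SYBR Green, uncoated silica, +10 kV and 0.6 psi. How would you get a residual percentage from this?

A clean-looking trace at those settings would not prove that the column worked, because loose plasmid can co-migrate with the particles. Try −10 kV with 0.6 psi after suppressing electroosmotic flow with a dynamic neutral coating. That puts free DNA first for a roughly 3 kb plasmid with ALC-0315 particles, but the evidence is purely qualitative, and 7 kb is an open question.

Start with 25 mM Tris at pH 8.0 plus 1:10,000 SYBR Green, and give samples 10% v/v of 1:100 stain. Run plasmid, intact particles and two known spikes in each mode, looking for a separate peak that rises by the amounts added. Ten minutes in 10–50% v/v propanol at room temperature should also raise it. These checks cannot exclude DNA–lipid complexes there.

Since packaging alters brightness, try dividing free DNA in an intact aliquot by total DNA in a fully disrupted one, each calibrated with matrix-matched standards, and multiply by 100. Judge the column this way if a mode passes, and use an independent assay if neither does.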